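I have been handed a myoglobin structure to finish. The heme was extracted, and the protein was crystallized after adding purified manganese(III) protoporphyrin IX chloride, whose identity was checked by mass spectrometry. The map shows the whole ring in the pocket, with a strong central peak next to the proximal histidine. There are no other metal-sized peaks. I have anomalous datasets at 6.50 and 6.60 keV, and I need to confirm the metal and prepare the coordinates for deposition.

A hasty report could wrongly label this metal provisional, on the grounds that manganese was added, a histidine binds it and nobody measured the zinc edge.

That concern belongs to exchangeable histidine and carboxylate sites filled with free Mn²⁺. Stray zinc can dominate those even when they require the manganese salt, and a jump at the manganese edge does not exclude it. For such a site I would also collect across the edges of zinc and any other metal seen by fluorescence.

My manganese, however, arrived already locked in a purified porphyrin. Trace zinc will not displace manganese(III) from that ring during crystallization, and I have no separate metal site to explain.

I will therefore do the ordinary confirmation. I will calculate both anomalous difference maps with the same phases and resolution, divide the central peak by the mean ordered sulfur peak in each, and check for a sharp rise at 6.60 keV. If it is there, I will refine the manganese porphyrin with a single occupancy, inspect the residual density and deposit.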